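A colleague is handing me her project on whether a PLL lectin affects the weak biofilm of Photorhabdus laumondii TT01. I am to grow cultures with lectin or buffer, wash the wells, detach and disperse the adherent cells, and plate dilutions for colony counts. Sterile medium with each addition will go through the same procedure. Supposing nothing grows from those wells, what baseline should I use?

Colonies arise from living cells recovered from the well, so only something viable can add to my baseline. This lectin family and strain do cause trouble with crystal violet, where sterile medium plus protein outstains culture plus protein and cannot be subtracted. My readout is growth on agar, however, and retained dye contributes nothing to it. Empty plates from the sterile wells mean just what they appear to mean. I will use zero as the baseline and compare colony-forming units per well between lectin and buffer cultures.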